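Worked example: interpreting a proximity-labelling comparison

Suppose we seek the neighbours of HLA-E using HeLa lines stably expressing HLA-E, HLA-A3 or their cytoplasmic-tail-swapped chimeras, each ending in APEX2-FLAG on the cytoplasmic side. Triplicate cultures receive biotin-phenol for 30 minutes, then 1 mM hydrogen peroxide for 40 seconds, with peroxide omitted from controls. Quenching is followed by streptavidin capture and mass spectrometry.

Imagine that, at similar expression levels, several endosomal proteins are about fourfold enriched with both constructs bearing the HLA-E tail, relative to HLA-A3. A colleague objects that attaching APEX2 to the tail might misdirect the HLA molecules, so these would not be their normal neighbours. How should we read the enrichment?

I'll follow the fusion from its synthesis in the ER. It could stall there, reach the surface or enter endosomes, and APEX2 might shift those proportions. But every construct carries the same tag at similar expression, so a general detour largely cancels. To create a fourfold difference, APEX2 would have to misroute one tail selectively, on both HLA bodies. That is possible, but masking a signal would more readily erase a difference than invent one.

Next, peroxide generates short-lived radicals that label nearby cytosol-facing proteins or are quenched. Forty seconds allows little redistribution, and luminal neighbours are left behind. Any clipped-off APEX2 would mostly label general cytosol. At capture, endogenous biotinylated proteins and bead binders come along, but the no-peroxide controls identify them. Digestion and detection losses should be similar for a given protein across constructs, preserving its ratio.

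I therefore read the enrichment as evidence that the HLA-E tail places more of the molecule near these endosomal proteins. The swap answers most of my colleague's objection, and imaging untagged counterparts would test the remainder. The result indicates proximity, without establishing direct binding.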